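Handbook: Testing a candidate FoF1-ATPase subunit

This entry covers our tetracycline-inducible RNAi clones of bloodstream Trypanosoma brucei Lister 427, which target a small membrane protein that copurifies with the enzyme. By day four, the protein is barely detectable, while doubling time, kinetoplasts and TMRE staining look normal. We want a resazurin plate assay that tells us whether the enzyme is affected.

Continued growth despite depletion means spare ATPase capacity could be hiding a defect.

1. Titrate carboxyatractyloside, which blocks the carrier delivering ATP. Its EC50 can drop tenfold or more, while oligomycin's may only halve.
2. Verify that advantage on an OSCP knockdown, because supporting evidence is sparse.
3. Test induced and uninduced cells together over ten threefold dilutions, starting from millimolar if needed, to capture both curves.
4. Compare EC50(uninduced)/EC50(induced) with parental ratios to exclude noise.
5. Confirm hits with native FoF1 and carrier immunoblots, since carrier defects also score.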